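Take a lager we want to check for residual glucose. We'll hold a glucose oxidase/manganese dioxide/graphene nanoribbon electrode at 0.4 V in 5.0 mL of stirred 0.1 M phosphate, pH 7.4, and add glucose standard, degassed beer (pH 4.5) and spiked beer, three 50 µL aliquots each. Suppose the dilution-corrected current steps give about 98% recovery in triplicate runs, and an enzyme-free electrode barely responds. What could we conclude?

The beer is much more acidic than your buffer, so it is worth checking whether successive additions could change the electrode's sensitivity. Your cell holds 500 µmol of phosphate, close to its effective pKa. The beer and spiked beer together add 300 µL, which at a rough 20–30 mM of titratable acid supplies under 10 µmol. That would lower the pH by only about 0.03 units, whereas you would probably need several tenths to alter the response appreciably. The spiked beer also goes in last, when any shift is greatest, and its 98% recovery shows that sensitivity has held up.

Recovery alone would not expose an extra signal from something else in the beer, because that signal would appear in both the spiked and unspiked portions and subtract out. Polyphenols, sulfite and ascorbate are plausible contributors at 0.4 V. Your enzyme-free electrode tests this directly, and its negligible response rules them out as a substantial source of current, provided it is small relative to the unspiked beer step.

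That blank would miss an enzyme-dependent response to maltose or dextrins. However, glucose oxidase strongly prefers glucose, so a large error would need appreciable glucosidase contamination acting within the brief measurement at pH 7.4. That is unlikely with a purified enzyme, and a maltose addition would be worthwhile mainly if you are quantifying trace glucose.

You can reasonably conclude that the electrode measures glucose in this lager at roughly hundredfold dilution per aliquot, with little matrix suppression or direct electrochemical interference. The ratio of the dilution-corrected beer step to the standard step, multiplied by the standard's concentration, gives the residual glucose. If the beer step is indistinguishable from noise, report it as below the detection limit. You do not need to neutralise the beer or strengthen the buffer.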